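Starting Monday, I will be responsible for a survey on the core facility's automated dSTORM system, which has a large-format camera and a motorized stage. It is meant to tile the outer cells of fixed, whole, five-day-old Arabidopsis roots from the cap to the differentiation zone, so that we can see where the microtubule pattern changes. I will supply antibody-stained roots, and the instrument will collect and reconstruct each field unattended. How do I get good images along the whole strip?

Most people would take the facility's animal-cell staining sheet, with its 1-10 µg/mL of conjugate, and trust the instrument to do the rest. But a bigger camera still has to locate each blink against whatever the root emits. In whole Arabidopsis roots, more secondary than needed means higher background and poorer localization. Such doses can leave no recognizable microtubules, which I know only as bench experience, not from matched samples. Overlapping blinks or antibody caught in the tissue might explain that, and dilution helps in both cases.

So my main decision is to cut the secondary to roughly 0.04 µg/mL. Here is my sequence.

1. I fix and permeabilize the roots and leave them intact. Freeze shattering would improve the resolution estimate while damaging the arrays I want to map.
2. I quench autofluorescence for 20 minutes in 1 mg/mL NaBH4, then block for 3 hours with 3% BSA and 50 mM glycine.
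3. I leave the roots in 1.0 µg/mL primary at 4°C overnight and wash them.
4. I give them the diluted far-red F(ab')2 secondary for 3 hours at 37°C.
5. After five washes I postfix, then mount in oxygen-scavenging buffer containing 1% β-mercaptoethanol.
6. I set the beam just below the critical angle. That beats epi-illumination for background and filament detail, though it would not save a conventionally stained root by itself.

The concentration effect is not consistent from lab to lab, and my conjugate may have its own optimum. My first session will therefore compare a few tiles from sister roots at 0.04 µg/mL, 0.1 µg/mL and the facility's dose. I will look at continuity as well as precision, since people find that filaments turn patchy when they dilute too far.

I expect 0.04 µg/mL to give continuous filaments at an estimated resolution of about 40 nm. I will queue the full survey at whichever dose gives the best precision without patchiness.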